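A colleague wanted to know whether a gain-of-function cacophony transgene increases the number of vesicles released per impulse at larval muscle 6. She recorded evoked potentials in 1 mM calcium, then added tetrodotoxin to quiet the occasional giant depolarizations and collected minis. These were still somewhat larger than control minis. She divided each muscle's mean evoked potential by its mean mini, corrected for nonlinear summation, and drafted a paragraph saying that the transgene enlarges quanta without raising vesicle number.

That conclusion is premature. In hyperexcitable terminals, minis can stay inflated after tetrodotoxin or calcium removal, probably because some contain several vesicles. Her ratio could therefore be about 40% too low. She should omit tetrodotoxin and lower calcium separately for each genotype until about 80% of suprathreshold stimuli fail. After collecting about 100 successes, she should take the first amplitude peak above the failures as quantal size and recalculate, provided resting potential and input resistance remain comparable. The evidence for multivesicular minis is indirect, so she should check that this peak stays put when calcium falls further.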